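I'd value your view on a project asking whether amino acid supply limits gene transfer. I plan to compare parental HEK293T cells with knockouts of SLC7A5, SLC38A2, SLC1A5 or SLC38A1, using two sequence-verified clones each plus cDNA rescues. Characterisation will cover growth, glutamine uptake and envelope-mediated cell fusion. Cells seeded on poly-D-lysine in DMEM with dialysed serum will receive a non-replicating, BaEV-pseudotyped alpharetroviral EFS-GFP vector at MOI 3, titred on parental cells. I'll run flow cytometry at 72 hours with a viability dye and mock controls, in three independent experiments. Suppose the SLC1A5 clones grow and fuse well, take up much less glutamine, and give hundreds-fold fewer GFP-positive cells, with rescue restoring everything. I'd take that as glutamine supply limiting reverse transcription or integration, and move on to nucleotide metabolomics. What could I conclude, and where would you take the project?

If we follow one vector particle into the cell, it must bind, fuse, reverse transcribe, integrate and express GFP. Our readout collapses all those steps into one number, so we need to ask where SLC1A5 could act.

Dialysed serum removes small metabolites, but DMEM as normally supplemented supplies ample glutamine. Poly-D-lysine can affect particle adsorption, but it is shared across genotypes. Titring on parental cells correctly fixes the input, and although MOI 3 compresses differences near saturation, it cannot manufacture a hundreds-fold loss. Two clones with rescue make a clonal accident unlikely.

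The envelope is harder to dismiss. BaEV uses ASCT2, the protein encoded by SLC1A5, as an entry receptor. Our knockout therefore removes both a glutamine transporter and a docking site for the vector, and the cDNA restores both. BaEV can also use ASCT1, but there may be too little on these cells to support efficient particle entry.

Does normal fusion clear that concern? If the assay uses another envelope, it says nothing about BaEV receptors. Even with BaEV, abundant envelope across broad, prolonged cell contacts could drive fusion through residual ASCT1 while individual particles fail. Meanwhile, good growth argues against severe nucleotide shortage, since these cells keep copying an entire genome. Metabolomics might well show changes after transporter loss without explaining the missing GFP.

We could conclude that SLC1A5 is needed for efficient transduction by this vector, but I think there is a high risk of mistaking receptor loss for metabolic limitation. Before metabolomics, I would make two additions. First, we should test the same core and genome pseudotyped with VSV-G, at a nonsaturating dose, on parental, knockout and rescued cells. Second, we should rescue with a transport-dead SLC1A5 variant, confirming that it reaches the surface. Normal VSV-G transduction and restored BaEV transduction without restored uptake would strongly favour an entry defect. Only a deficit shared by both envelopes and dependent on transport would justify pursuing nucleotides.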